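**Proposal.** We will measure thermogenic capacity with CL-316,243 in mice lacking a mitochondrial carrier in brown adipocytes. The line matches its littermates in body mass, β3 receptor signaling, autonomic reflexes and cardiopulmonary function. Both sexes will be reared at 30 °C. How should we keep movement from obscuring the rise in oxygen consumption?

**Review.** One might fear that the agonist cannot signal in these cells, but its pathway is intact. I also considered whether the deletion disables a second function whose loss would be mistaken for the first. In the fly receptor Robo3, for example, a swap aimed at cleavage destroys partner binding. The equivalent here arises with body-wide sympathetic loss, where anesthetized mice can respond weakly despite normal fat, probably through inadequate oxygen delivery. Those animals need awake recording and tissue respirometry.

That problem requires impaired support from the nerves, heart or lungs, and yours are normal. Use standard pentobarbital anesthesia to suppress movement. Record a stable baseline, inject the agonist, and compare the rise between genotypes, accounting for sex and body mass.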